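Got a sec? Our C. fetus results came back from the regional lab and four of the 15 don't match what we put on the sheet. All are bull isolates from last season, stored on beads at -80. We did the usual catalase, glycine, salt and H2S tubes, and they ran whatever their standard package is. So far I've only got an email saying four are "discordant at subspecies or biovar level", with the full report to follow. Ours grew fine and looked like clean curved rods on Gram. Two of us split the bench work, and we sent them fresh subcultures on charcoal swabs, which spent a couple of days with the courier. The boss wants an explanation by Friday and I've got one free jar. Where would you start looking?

I'd start with the glycine and H2S tests, since your subspecies calls rest on glycine and your biovars on H2S, and both reproduce poorly between labs. Ask today for the four isolate IDs, their calls and their methods, including incubation times, then compare those with your raw readings.

- If the subspecies differs, they may have used PCR, which is more dependable than glycine. A heavy inoculum can also make venerealis look tolerant, while a tired one makes subspecies fetus look sensitive.
- If only the biovar differs, suspect H2S. Lead acetate strips over cysteine medium detect intermedius, but TSI doesn't, and poor growth gives false negatives. Even with good growth, the standard 72-hour reading can miss slow intermedius strains, so check whether whoever called biovar venerealis stopped then.
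- If the four share an operator, run or medium batch, look at inoculum, reading and preparation. Swapped pairs of results suggest labelling.
- A mixed stock is less likely, but would look clean on Gram. The courier delay would cost viability rather than change the type.

Revive the four from beads today with known fetus, venerealis and intermedius controls, allowing 48 to 72 hours at 37°C with a fresh microaerobic sachet. Then use one suspension per strain, about McFarland 1, to inoculate 1% glycine medium, a glycine-free growth control and 0.02% cysteine medium with a strip kept dry above it. Include an uninoculated cysteine tube. Code the tubes and have both of you read them independently at three and five days, counting blackening on either day as H2S positive.

If your repeats match theirs, your first run was probably at fault. If they match your originals, or your two readings disagree, send single-colony cultures for PCR (nahE and ISCfe1 for subspecies, the L-cysteine transporter for biovar), with sequencing for any that matter.

The repeats probably won't be finished by Friday, so I'd tell the boss: "Eleven of 15 agree. The other four differ below species level, most likely because of test methods, and we're repeating them with controls." Flag any that switch between fetus and venerealis, as that could change herd advice or reporting obligations.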